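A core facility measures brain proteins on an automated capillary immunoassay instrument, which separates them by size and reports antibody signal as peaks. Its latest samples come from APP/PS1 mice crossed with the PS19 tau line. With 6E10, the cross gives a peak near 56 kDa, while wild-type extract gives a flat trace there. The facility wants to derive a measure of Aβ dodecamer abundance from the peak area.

A peak sums everything the antibodies detect at that apparent size, whether separation occurs in a capillary or a gel. We can therefore write S = B + A + T, where B is background, A depends on the APP/PS1 transgenes and T depends on human tau.

Wild-type extract supplies only B, so subtracting it leaves A + T. Equating that with Aβ assumes T is zero. Yet PS19 lysate can produce a roughly 55 kDa band on 6E10 blots, possibly through tau cross-reaction. This is an isolated, unconfirmed finding that needs checking in capillaries.

Testing T requires a sample in which A is zero. Run PS19-only brain, matched for age, region and extraction, with APP/PS1-only, wild-type and synthetic Aβ controls. Include secondary-only runs for IgG, and measure total human tau. A flat PS19 trace counts only if its tau equals or exceeds that of the cross.

Because T can vary between genotypes, a PS19 peak cannot be subtracted. If one appears, omit the matching area from Aβ estimates pending identification by tau immunodepletion, with a mock control, and Aβ end-specific antibodies.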